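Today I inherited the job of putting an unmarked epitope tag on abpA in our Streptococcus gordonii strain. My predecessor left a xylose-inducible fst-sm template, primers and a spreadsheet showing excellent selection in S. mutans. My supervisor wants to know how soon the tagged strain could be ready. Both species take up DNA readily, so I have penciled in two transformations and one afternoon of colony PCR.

A quick promise would treat the spreadsheet as a property of the cassette, and I could end up picking from plates that select nothing. XylR(A7S) works as well as XylR(A7T) in S. mutans, yet is essentially useless in S. gordonii, where A7T gives about a thousandfold reduction. Which do I have?

I will sequence the repressor, promoter, ribosome binding site and fst-sm, get A7T if necessary, and check our genome for a matching antitoxin. Even the A7T expectation comes from one strain, so I will compare variants at abpA itself. For several clones, I need R, the CFU/mL without xylose divided by that on 1% xylose. I want at least 1,000, with healthy uninduced growth. A value near one means changing variants and trying a second site.

Only then can I give a date. With replacement frequency f, the correct fraction is about p = f/(f + 1/R), and ln(0.05)/ln(1 − p) picks gives me a 95% chance. At f = 0.001, that ranges from a handful to thousands. I will also allow time for a no-DNA control, marker-loss checks and sequencing the tag.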